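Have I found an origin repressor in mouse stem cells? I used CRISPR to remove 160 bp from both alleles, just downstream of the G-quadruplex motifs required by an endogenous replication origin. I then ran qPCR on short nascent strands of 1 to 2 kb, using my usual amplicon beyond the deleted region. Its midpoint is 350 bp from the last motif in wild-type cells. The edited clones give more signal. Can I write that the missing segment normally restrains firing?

Best answer: You cannot yet, because your amplicon now sits only 190 bp from the motif. Even kilobase strands produce a peak, and a move that small can roughly double the signal without extra firing. Design a mutant amplicon 160 bp further along, restoring 350 bp. Calibrate both pairs on the corresponding genomic DNA and normalise to a strong unedited origin. The evidence for this effect is limited and comes from chicken cells, so plot enrichment against distance in both genotypes. Repression becomes plausible if the mutant stays higher at several matched distances.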